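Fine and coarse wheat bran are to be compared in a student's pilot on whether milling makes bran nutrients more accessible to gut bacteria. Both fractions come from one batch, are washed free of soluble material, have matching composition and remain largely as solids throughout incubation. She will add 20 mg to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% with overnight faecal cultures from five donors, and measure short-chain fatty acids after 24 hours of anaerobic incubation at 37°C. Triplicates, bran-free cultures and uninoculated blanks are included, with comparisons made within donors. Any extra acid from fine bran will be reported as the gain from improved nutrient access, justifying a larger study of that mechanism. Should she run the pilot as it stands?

The acid measured at 24 hours can come from the bran, the glucose or material carried in with the inoculum. The proposed interpretation requires any extra acid to come from the bran.

Washing and matched composition remove the obvious difference in soluble nutrients, and the blanks reveal acid released without inoculation. Carry-over is diluted a hundredfold and is equal within each donor, so it should largely cancel.

The glucose is also equal between tubes, but its fate need not be. Each tube holds 1 mg, or about 2.8 mM, enough for roughly 5 mM of short-chain fatty acids. Its carbon can also end up as cells, lactate, succinate or ethanol. Because the bran remains solid, the fine fraction offers more surface throughout incubation. Attachment can favour different organisms and bring cross-feeding partners together, so more of that carbon could reach the measured acids without any more bran being digested.

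The question is whether this could be large enough to matter. The glucose will probably be exhausted by 24 hours, which limits the effect to a few millimolar. Although 20 mg of bran could supply far more, washed bran may ferment slowly, and the relevant quantity is the difference between fractions. Fermenting an extra 2% of the bran, or 0.4 mg, would add only about 2 mM. A large gain would therefore point to bran digestion, but a modest one would be ambiguous. Bran-free cultures cannot resolve this, because they lack both the nutrients and the surface.

She should run the pilot with one addition: fine and coarse inert, non-fermentable particles, approximately matched to the bran fractions in size and particle volume, in the same medium with each donor. Only a fine-bran advantage beyond the corresponding inert-particle difference should be taken as support for a larger study of nutrient access.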